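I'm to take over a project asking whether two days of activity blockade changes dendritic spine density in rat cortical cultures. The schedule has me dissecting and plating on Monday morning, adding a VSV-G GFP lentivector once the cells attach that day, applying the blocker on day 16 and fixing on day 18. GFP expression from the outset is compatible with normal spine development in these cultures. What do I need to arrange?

How readily a neuron takes up lentivector depends on its age when the two meet. Established neurons are harder to reach, and the likeliest explanation is the hyaluronan-rich matrix they acquire. If my construct had to be withheld until day 12, I would try hyaluronidase at 10–30 U/mL with the vector, because it gets more rat cortical neurons transduced. I would then have to check that it cost no neurons and left spine density alone.

My vector, though, goes on the day of plating. Day 18 is only when I look, and the integrated GFP will still be expressed then. Early expression doesn't interfere with what I'm measuring, so nothing pushes me towards late delivery. The enzyme would have no problem to solve, and I would be adding something with uncertain effects on morphology to a morphology experiment.

That leaves the ordinary procedure.

1. I'll plate sister coverslips at our standard density and add the usual vector dose after attachment. I only need enough labelled cells to trace separate dendrites.
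2. I'll change the medium and feed all coverslips on the same schedule.
3. Around day 7, I'll check that the neurons look healthy and enough are green. If labelling is poor, I'll check the vector's titre and handling first.
4. On day 16, I'll randomly assign coverslips within each preparation to blocker or vehicle.
5. On day 18, I'll fix them and image comparable dendritic segments with identical settings.
6. I'll count spines per micrometre blind to treatment, then repeat with independent preparations, so that I don't mistake many dendrites for many replicates.

The schedule can stand. I'll reserve the vector, book the confocal and transduce on Monday with no enzyme.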